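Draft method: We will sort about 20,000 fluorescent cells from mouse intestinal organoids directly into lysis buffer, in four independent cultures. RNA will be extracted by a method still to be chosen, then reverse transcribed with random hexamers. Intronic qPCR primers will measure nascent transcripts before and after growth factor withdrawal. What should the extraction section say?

Comments: The molecule being measured is scarce and shares its sequence with another in the same lysate. In that position, the result is only as specific as the separation, and a reagent's presence in a kit doesn't prove that the separation is complete.

Intronic primers read genomic DNA as readily as cDNA from nascent RNA. Carryover would make a gene that had shut down appear still active.

In small zebrafish embryo preparations, RNeasy Plus Micro removes almost all DNA with its gDNA Eliminator column, while RNAqueous Micro's DNase falls short and even a further digest leaves some. This is unexplained and may not hold for organoid cells, so treat it as a starting choice to be tested.

1. Pilot RNeasy Plus Micro at 20,000 cells, with about five extractions using the column and five omitting it.
2. Split each eluate, and treat half with a heat-labile double-strand-specific DNase.
3. Assay 2 ng without reverse transcription, using an intronic pair and a multicopy mouse repeat, plus no-template controls. The repeat should reveal DNA below the intronic assay's reach.
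4. If the column leaves only a weak repeat signal, digestion is optional. If the intronic pair amplifies, adopt the digest and check again.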